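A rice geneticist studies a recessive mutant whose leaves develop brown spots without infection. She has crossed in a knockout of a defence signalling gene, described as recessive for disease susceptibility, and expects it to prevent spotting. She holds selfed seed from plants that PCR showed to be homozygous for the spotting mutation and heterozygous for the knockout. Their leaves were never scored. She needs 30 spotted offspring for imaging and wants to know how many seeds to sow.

The knockout was called recessive for a different trait in a different background, and nobody has looked at the heterozygotes' leaves. If spotting needs a signal to pass a threshold, losing one gene copy could prevent it. The calculation must therefore leave dominance open.

Every offspring is homozygous for the spotting mutation. Each gamete carries the knockout with probability 1/2, so offspring have zero, one or two copies in the proportions 1/4, 1/2 and 1/4. If these classes form spots at frequencies a, b and c, the spotted fraction is

p = a/4 + b/2 + c/4.

Heterozygotes carry the most weight. With a = 1 and c = 0, spotted heterozygotes give p = 0.75, whereas clean ones give p = 0.25. The second outcome occurs in Arabidopsis atips1 with the normally recessive sid2. Its threshold explanation is unproven, and rice needs its own test.

Among N plants, the spotted count is binomial, with mean Np and standard deviation √(Np(1−p)). Obtaining k spotted plants with about 97.5% confidence thus requires

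Np − 2√(Np(1−p)) ≥ k.

The procedure follows from these equations.

1. Estimate b by growing genotyped heterozygotes in the spotting background under inducing conditions.
2. Until b is known, plan on p = 0.25. For k = 30, grow 165 plants, which means about 185 seeds at 90% germination. Assuming recessiveness would suggest 48 plants, which might supply only 12.
3. Score the family beside the spotting single mutant, matching light, day length and age. Test the counts against both 3:1 and 1:3. If the controls spot reliably, escapes are a poor explanation for a clean majority.
4. Genotype both classes. Under dominant suppression, spotted plants should lack the knockout, and only (1/4)/(3/4), or one third, of clean plants will be double homozygotes.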